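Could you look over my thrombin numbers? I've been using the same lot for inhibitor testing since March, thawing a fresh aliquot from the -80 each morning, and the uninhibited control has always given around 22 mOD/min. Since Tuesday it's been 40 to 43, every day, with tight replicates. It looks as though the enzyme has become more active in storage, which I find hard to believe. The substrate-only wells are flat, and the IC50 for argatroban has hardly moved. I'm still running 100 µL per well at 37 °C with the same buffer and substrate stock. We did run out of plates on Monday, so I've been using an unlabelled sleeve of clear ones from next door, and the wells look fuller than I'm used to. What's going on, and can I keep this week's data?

Those borrowed plates are almost certainly half-area plates. The same 100 µL stands nearly twice as deep in the narrower wells, giving nearly twice the path length and therefore nearly twice the mOD/min. That fits the fuller wells, the timing and the steady IC50, so your thrombin is probably unchanged.

To confirm, read 100 µL of one p-nitroaniline solution, or a finished reaction diluted into range, at 405 nm in a borrowed plate and a standard one. After subtracting buffer blanks, expect a ratio close to your rate increase of about 1.9. If you can't find a standard plate, measure a well: half-area wells are about 4.5 to 5 mm across, against 6.5 to 7 mm.

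You can keep this week's data. Percent inhibition and IC50 values stand, provided each plate is normalised to its own controls. For absolute rates, divide by the measured ratio and note the plate change. Check that the sections you fitted stayed within the reader's linear absorbance range.

Until your usual plates arrive, 50 to 55 µL at the same final concentrations should bring you back to about 22 mOD/min and save reagent. Ask next door whether these are high-binding ELISA plates, since untreated or nonbinding ones are better for dilute thrombin.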